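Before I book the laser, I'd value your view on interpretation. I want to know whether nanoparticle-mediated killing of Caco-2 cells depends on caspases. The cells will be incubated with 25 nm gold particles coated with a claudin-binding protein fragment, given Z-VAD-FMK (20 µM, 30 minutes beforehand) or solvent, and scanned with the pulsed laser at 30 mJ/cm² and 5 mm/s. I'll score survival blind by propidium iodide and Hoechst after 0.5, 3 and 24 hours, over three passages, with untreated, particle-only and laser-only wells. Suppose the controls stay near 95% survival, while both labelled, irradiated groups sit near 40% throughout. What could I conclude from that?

The timing tells you most here. Survival of 40% at half an hour means that more than half the cells have already lost their membrane barrier. Apoptotic cells usually exclude propidium iodide for hours, so that is much too fast for ordinary apoptosis, and it fits direct damage from laser-heated gold sitting on the membrane. Survival then stays level to 24 hours, so there's no sign of a second wave of death. Your controls show that neither the particles nor the light does this alone.

With any negative inhibitor result, I wonder whether the drug worked, and you have no apoptosis control to demonstrate that. Could inactive Z-VAD be hiding caspase dependence? There would have to be a caspase-driven component for it to block. That would most likely appear in the solvent group as further loss at 3 or 24 hours, and that group is flat too. Your dose and pretreatment are also conventional. A staurosporine control would confirm the stock is active, but it's unlikely to alter the interpretation.

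You could conclude that, at 30 mJ/cm² and 5 mm/s, particles and laser together kill about 60% of the cells within 30 minutes, and that this killing does not appreciably depend on caspases. The pattern is that of rapid necrosis through physical membrane damage. I'd book the laser.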